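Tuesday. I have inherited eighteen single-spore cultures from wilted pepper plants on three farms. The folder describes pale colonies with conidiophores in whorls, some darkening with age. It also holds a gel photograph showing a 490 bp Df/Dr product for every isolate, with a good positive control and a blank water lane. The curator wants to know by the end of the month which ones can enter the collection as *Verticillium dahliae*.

What does this folder actually rule out? *Gibellulopsis nigrescens* also occurs on pepper, looks similar and can readily give that same band. Host, appearance and gel could therefore all agree on the wrong name. *V. isaacii* and *V. longisporum* A1/D1 can amplify as well, and neither control tests specificity. I need a sequence from all eighteen, however good their bands look.

First, I will amplify and sequence ITS with the universal primers ITS1/ITS4. I will repeat poor reads and repurify any culture that seems mixed.

Next, I will align the reads with authenticated references for all ten *Verticillium* species and *G. nigrescens*, trim them to equal length and build a bootstrapped tree rooted on *Gibellulopsis*. Small differences within *V. dahliae* are normal. Copying the best database hit will not do, since genuine *V. dahliae* often matches records labelled *V. longisporum*.

That leaves one gap, because the A1/D3 lineage of *V. longisporum* carries *V. dahliae*-type ITS. I will run A1f/A1r, which gives 310 bp from the hybrid and nothing from *V. dahliae*, with known *V. longisporum* DNA alongside.

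I will accept the name only if the isolate groups with the *V. dahliae* references and is A1-negative while that control works. A clean sequence overrules the old gel. Ambiguous placements will get actin or elongation factor 1-alpha sequencing, and anything unsequenced at the deadline goes in as "presumptive *V. dahliae*; *G. nigrescens* not excluded".

I should also put those dark colonies under the microscope. *V. dahliae* makes microsclerotia, whereas *G. nigrescens* makes only chlamydospores. Finding neither tells me nothing, as cultures can stop producing them.

I cannot predict how many names will change. Evidence on the cross-reaction is thin, its cause is unknown and it may vary with reaction conditions. If I can borrow *G. nigrescens* DNA, I will see what our own Df/Dr reaction does with it.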